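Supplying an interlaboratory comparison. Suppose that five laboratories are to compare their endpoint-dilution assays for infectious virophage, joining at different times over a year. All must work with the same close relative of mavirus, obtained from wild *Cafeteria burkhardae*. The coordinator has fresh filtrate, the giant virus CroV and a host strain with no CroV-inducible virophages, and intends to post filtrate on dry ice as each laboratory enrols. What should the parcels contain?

Whatever the mechanism may be, these free particles are noninfectious after freezing and thawing. Distributing the wild host would give participants differing virophage mixtures.

The coordinator instead lets fresh virophage integrate into the virophage-free strain without CroV, clones the cells by dilution, and freezes qPCR-positive carriers. Recipients infect revived cells with CroV, filter the lysate and usually amplify once in unmodified host with CroV. This standardises the isolate, while titres still need measuring batch by batch. Once a thawed vial has produced infectious virophage, every laboratory should be sent that clone.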